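Retrograde tracing is meant to identify which cortical neurons send axons to lower brain regions. In developing mice, small injections skip the earliest-born group, which is then misclassified by default. A label's omissions can thus be concentrated in one subgroup, however convincing the labelled cells look.

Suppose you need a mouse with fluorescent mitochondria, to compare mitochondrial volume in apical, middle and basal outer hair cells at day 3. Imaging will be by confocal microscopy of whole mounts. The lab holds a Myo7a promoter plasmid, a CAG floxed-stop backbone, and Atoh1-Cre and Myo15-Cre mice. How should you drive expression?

This job needs even labelling across subgroups, since uneven reach masquerades as biology. Cochlear position takes the place of birth date: poorly labelled basal cells would seem short of mitochondria.

The standard Myo7a promoter would cause this. It tracks only the canonical isoform, being strong in inner hair cells, weak in apical outer cells and essentially off in basal ones, which apparently use another start site.

1. Use the other backbone: CAG, floxed stop, mitochondrial reporter, polyA.
2. Cross to Atoh1-Cre. Myo15-Cre starts around day 4, which is too late.
3. At day 3, image all three turns with identical settings, scoring inner and outer cells separately.
4. Record the positive fraction and intensity relative to MYO6, and confirm basal labelling before comparing volumes.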